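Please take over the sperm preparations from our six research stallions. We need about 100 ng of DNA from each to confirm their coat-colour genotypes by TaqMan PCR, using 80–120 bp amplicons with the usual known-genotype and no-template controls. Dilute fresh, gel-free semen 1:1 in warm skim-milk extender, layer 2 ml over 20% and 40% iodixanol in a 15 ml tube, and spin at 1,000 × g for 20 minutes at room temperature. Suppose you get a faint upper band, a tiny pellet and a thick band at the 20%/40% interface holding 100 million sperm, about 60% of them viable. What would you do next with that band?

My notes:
The band only has to supply about 100 ng of amplifiable DNA. At nearly 3 pg per sperm, 100 million cells hold close to 300 µg, so even a poor extraction from a small portion would be ample. The position of the band also makes sense, since 40% iodixanol is dense enough to cushion most sperm. The tiny pellet doesn't suggest that I have lost anything.

Does 60% viability call for another separation? It might if these cells were meant for insemination, but a sperm with a leaky membrane still carries its stallion's alleles. Any fragmentation in fresh semen should leave plenty of intact 80–120 bp targets. Each cell is haploid, but I will be pooling millions, so a heterozygous horse will still give both alleles in essentially equal amounts.

The skim milk deserves a moment, because it can carry bovine DNA and pigmentation genes are fairly well conserved among mammals. However, only a millilitre of extender went onto the gradient, most of it stays above the band, and any carryover faces an overwhelming excess of horse DNA. I can't see that shifting an allele call. Residual milk protein, calcium and iodixanol should all be removed by an ordinary wash and column.

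That leaves getting the DNA out. Stallion sperm chromatin is packed with disulfide-linked protamines, and a lysis meant for blood would leave many heads intact. The standard sperm extraction already deals with this by including DTT alongside detergent and proteinase K, so there is nothing to develop.

I'll collect each band, dilute it in PBS so that the cells pellet readily, and spin it down. About five million sperm will go into that reducing lysis and through a silica column. Then I'll measure the DNA and run the TaqMan assays with the controls already specified. I'm very confident that this will give enough good template from all six stallions without any further selection of the sperm.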